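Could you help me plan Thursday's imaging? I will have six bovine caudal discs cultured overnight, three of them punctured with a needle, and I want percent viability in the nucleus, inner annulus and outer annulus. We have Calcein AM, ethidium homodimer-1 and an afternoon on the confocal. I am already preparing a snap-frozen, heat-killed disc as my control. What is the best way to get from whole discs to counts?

Most people would chop the tissue and add dye straight away. Unfortunately, living outer annulus cells can stay dark while dead ones turn red, so healthy tissue may seem almost completely killed by your needle. Your dead control would never reveal that.

Get an additional, freshly dissected disc on Thursday and carry all three of its regions through everything below.

Remove bone from every disc and cut each region separately into 3–5 mm pieces. Before staining, give them **1 hour at 37°C in Collagenase P at 1 mg/mL**, made in serum-free, high-glucose DMEM. Move them into 1 mL of serum-free DMEM containing 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 for another hour at 37°C, protected from light. Rinse twice, mount in PBS and image at once, choosing settings from both controls. Calculate 100 × green/(green + red) from three or more fields per piece, avoiding scalpel damage.

Validation of this recipe is limited, so interpret the punctures only if every fresh region tops roughly 85% and killed tissue approaches zero.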